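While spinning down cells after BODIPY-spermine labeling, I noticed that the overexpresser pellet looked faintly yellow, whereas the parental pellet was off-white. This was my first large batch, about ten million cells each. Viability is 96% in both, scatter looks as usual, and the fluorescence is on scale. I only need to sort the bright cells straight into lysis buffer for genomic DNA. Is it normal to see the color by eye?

Yes, a faint yellow tint is normal for cells that have taken up a lot of green BODIPY probe. The dye absorbs blue light strongly, and packing ten million cells together can make that visible where a smaller pellet would show nothing. The off-white parental pellet fits with lower uptake. With 96% viability, normal scatter and fluorescence on scale, go ahead and sort. The probe should not interfere with genomic DNA purification or subsequent PCR.

Resuspend at roughly five to ten million cells per mL in PBS with 1% BSA and 1 to 2 mM EDTA, pass them through a 35 to 40 µm strainer, and keep them cold and dark to preserve the signal. Gate on live singlets, then set your bright gate using the labeled parentals as a reference. DAPI is a convenient viability dye here, because very bright BODIPY can spill into the propidium iodide channel.

The main thing to plan for is dilution of the lysis buffer by sheath fluid. A 100 µm nozzle delivers roughly 3 to 4 mL per million sorted cells, so even 100,000 cells add a few hundred microlitres. Start with enough buffer to stay within your kit's sample-to-buffer ratio, and mix each tube promptly. For more than a few hundred thousand cells, it is usually easier to collect into BSA-coated tubes containing a little cold PBS, spin at 300 to 500 g for five minutes, and lyse the pellet.

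Afterwards, digest with proteinase K and purify on a column or beads as usual, which should remove the probe. If you are measuring guide or variant enrichment, save an unsorted aliquot before you start so that you have a matched reference.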